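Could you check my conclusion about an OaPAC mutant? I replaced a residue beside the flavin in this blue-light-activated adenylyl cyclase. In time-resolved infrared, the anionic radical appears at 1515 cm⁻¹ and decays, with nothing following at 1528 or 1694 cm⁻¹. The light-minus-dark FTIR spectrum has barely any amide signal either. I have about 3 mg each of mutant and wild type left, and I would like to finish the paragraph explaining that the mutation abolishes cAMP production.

Spend some of that protein on an activity assay under continuous light before you finish the paragraph. A mutant with these spectra can still have a kcat/KM near that of wild type.

Your measurements seem to confirm each other, but each can miss function. Time-resolved infrared sees the yield from one excitation. If the lit state lasts seconds, a yield too small to detect can build a substantial population under a lamp. Difference FTIR sees only what light changes, so protein already in an active conformation in darkness subtracts out.

1. Record visible spectra in darkness and during sustained blue illumination. A flavin red shift of even a few nanometers suggests that lit state accumulates. Continue whether or not you see one, since it is only a clue.
2. Assay mutant and wild type under the same continuous light. Couple pyrophosphate release to NADH oxidation, follow 340 nm, and calibrate with pyrophosphate standards. This is the deciding measurement.
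3. Repeat in darkness and compare absolute rates per enzyme. An elevated dark rate suggests a pre-activated population, which would reduce both the FTIR difference and the fold activation.
4. Vary ATP and fit v = kcat[E][S]/(KM + [S]). Report kcat, KM and their ratio, because a lower KM can offset slower turnover.
5. Verify the rates with timed, quenched reactions, adding the coupling reagents after illumination so that light cannot disturb the readout.

For now, write: "We detected no light state by time-resolved infrared and only small backbone changes by FTIR. Activity under continuous illumination remains to be determined."

The evidence for active mutants with this signature is thin, and low yield and dark pre-activation are proposed explanations. Yours may well be inactive, but you need the assay to say so.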